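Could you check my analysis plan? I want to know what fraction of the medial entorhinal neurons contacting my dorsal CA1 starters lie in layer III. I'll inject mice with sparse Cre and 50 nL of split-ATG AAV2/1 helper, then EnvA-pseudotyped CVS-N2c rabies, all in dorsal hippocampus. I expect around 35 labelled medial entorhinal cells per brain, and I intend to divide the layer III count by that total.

Your calculation is fine. Small counts are a worry near the hippocampal injection, where up to about 20 cells get labelled without Cre and resemble inputs. Conclusions there must survive subtracting the highest count in matched no-Cre animals. Both your numerator and your denominator, however, come from medial entorhinal cortex, which stays clear of that background.

As usual, confirm that the entorhinal cells lack the helper tag, because certain AAV serotypes enter axons and might make starters there. Then divide the layer III count by the total, with nothing subtracted.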